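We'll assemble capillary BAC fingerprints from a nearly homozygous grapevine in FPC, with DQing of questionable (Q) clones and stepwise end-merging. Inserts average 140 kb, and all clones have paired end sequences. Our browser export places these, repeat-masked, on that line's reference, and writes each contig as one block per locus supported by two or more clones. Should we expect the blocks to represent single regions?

The usual worry is that haplotypes will assemble separately, but your line is nearly homozygous.

More relevant is that FPC makes and reviews joins by one principle, so both stages can err alike. Yeast toxin assays that all measure inhibition or death likewise jointly miss a change in cell shape. With fingerprints, chimeras from the initial build can outlast DQing and even 1e-60. A Q fraction around 20% or higher can point to them, though results between labs are mixed and anyone using that shortcut should check it.

Such chimeras stay hidden only while band sharing has the last word. Your export already compares every contig with sequence positions, which similar band sizes cannot fool, so ranking by Q adds nothing. Expect single-region blocks, with some contigs yielding more than one, and run the export as planned.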